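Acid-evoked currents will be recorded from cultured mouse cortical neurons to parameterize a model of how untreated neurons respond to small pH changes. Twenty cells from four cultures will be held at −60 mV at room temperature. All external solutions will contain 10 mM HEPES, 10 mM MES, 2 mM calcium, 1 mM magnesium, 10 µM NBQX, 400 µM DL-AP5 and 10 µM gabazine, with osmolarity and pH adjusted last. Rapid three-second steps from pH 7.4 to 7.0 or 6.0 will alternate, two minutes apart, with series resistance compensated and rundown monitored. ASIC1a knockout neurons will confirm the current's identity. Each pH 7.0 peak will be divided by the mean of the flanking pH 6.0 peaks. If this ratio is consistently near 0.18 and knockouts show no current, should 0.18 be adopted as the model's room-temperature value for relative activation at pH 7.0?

A step to pH 7.0 lies on the steep foot of the ASIC1a activation curve, whereas pH 6.0 lies near its top. The ratio is therefore insensitive to channel number but very sensitive to apparent proton affinity. With a Hill coefficient of about three, a shift of only 0.1 pH unit could move it from 0.10 to 0.18.

Several possible distortions are well controlled. Flanking responses correct for gradual rundown, two minutes should allow substantial recovery from desensitization, and correcting for series resistance limits underestimation of the larger peak. Room temperature matches the intended use. An absent current in knockouts would establish dependence on ASIC1a, although it would not show that the channel was gating as it does in untreated neurons.

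That distinction matters because every solution contains three drugs. They are included to remove synaptic currents, but could also enlarge the acid response. NBQX and gabazine, at 10 µM, are lesser concerns than AP5, an amino acid with a metal-binding phosphonate group present at forty times that concentration. Its acidity is dealt with by adjusting pH last, and weak binding should remove little of the 2 mM calcium. However, it would greatly outnumber any trace zinc, which can restrain ASIC1a, and a direct action on the channel is not excluded at this dose.

If AP5 raised proton sensitivity by either route, the pH 7.0 peak would grow while the nearly saturated pH 6.0 peak barely changed. Extra desensitization at pH 7.4 would not cancel the error, because it would reduce both peaks roughly in proportion. The ratio would be reproducibly too high in all twenty cells, and the model would exaggerate responses to mild acidification.

Such a shift is plausible rather than demonstrated, but the design cannot detect it, so 0.18 should not yet be adopted. The ratio should be measured in the same cells with and without the blockers, in balanced order at matched pH, and the model should take the drug-free value.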